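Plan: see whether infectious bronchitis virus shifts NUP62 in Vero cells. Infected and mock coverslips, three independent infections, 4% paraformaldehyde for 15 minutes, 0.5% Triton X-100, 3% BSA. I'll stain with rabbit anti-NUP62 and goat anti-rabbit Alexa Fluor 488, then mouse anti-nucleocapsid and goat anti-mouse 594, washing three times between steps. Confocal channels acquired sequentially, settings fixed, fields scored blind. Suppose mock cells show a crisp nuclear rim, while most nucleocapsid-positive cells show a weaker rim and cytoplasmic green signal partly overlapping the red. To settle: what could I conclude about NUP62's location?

My first question is whether the cytoplasmic green could really be nucleocapsid. That protein is abundant and present only in infected cells, so an anti-rabbit secondary that also recognised mouse IgG could imitate both dispersal and overlap, with the mock looking perfectly clean. But the order of staining works against this. The green secondary is applied and washed out before the mouse antibody arrives, so only a trace would remain to bind it, whereas a convincing cytoplasmic signal would need substantial binding. The reverse reaction, anti-mouse binding the rabbit primary, is possible in this order, but it would add red to NUP62 sites, including the mock rims. It couldn't create green cytoplasm, and neither reaction readily explains a weaker green rim.

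Could bright red signal leak into the green channel? With sequential acquisition, Alexa Fluor 594 is only weakly excited at 488 nm and emits well beyond a normal green detection window, so I'd expect that contribution to be negligible.

I also wonder whether rounding or fusion of infected cells could make the rim look faint by shifting the focal plane. That could affect individual cells, but confocal sections through the middle of the nucleus largely avoid it, and it is a poor explanation for rim loss together with cytoplasmic gain in most infected cells across three infections.

I would conclude that infection redistributes NUP62 staining, with less at the nuclear envelope and more in the cytoplasm, where it partly overlaps nucleocapsid. I'd report the rim-to-cytoplasm intensity ratio for nucleocapsid-positive and mock cells. The overlap means that the two occupy some of the same regions at a resolution of roughly 250 nm. It doesn't establish binding, and the images don't distinguish intact NUP62 from fragments carrying the epitope.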